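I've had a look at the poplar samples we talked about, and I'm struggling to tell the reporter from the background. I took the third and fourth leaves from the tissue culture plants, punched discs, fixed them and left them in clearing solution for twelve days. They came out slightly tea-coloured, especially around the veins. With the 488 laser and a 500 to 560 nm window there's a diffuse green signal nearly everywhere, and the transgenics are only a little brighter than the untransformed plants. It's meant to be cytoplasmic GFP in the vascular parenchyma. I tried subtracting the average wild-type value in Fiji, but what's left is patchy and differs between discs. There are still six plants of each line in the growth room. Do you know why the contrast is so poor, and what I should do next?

The likeliest cause is oxidised phenolics. Poplar leaves are rich in them, and they brown during clearing, both absorbing your GFP signal and adding broad autofluorescence. Lignified vein walls contribute too. This background varies between discs, so subtracting an average leaves patches.

First, cut fresh hand sections of petiole or midrib from a transgenic and a wild type and image them in water. Clear GFP there points to the processing. If they look alike, check expression by anti-GFP western or RT-qPCR before using more plants.

For the next batch, I'd do the following:

- Add 50 mM sodium sulfite to ClearSee just before use (this is ClearSeeAlpha). It prevents browning much better than it reverses it, so start with new tissue.
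- Take the youngest expanded leaves and cut small pieces with a sharp razor straight into fixative, since punches bruise the edges.
- Vacuum infiltrate fresh 4% formaldehyde in PBS, fix for about an hour and rinse well. Avoid glutaraldehyde, which fluoresces.
- Clear in plenty of solution in the dark, changing it every day or two. Check from day three and stop once the veins image well.
- Narrow the window to about 500 to 530 nm, and collect a second channel at 560 to 620 nm. Background should appear in both, and GFP mainly in the first.

Pilot this on one plant per line plus wild type, with and without sulfite. Keep the imaging settings identical, and measure within the vascular parenchyma, because a whole-disc average dilutes the signal. Look for a thin rim of cytoplasm and usually a bright nucleus, as these cells are mostly vacuole.

Your existing discs may be usable with a lambda scan and linear unmixing, taking the background spectrum from wild type and looking for the GFP peak near 510 nm. If contrast stays poor even in colourless tissue, use fresh vibratome sections or anti-GFP immunostaining with a far-red secondary.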